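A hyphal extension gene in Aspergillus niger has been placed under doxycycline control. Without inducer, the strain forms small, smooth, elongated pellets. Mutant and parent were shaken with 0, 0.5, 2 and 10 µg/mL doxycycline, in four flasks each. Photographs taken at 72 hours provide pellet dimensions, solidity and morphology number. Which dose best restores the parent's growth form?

Stunted hyphae make an even edge. Normal hyphae returning in patches enlarge the convex hull faster than they fill it, lowering solidity S while rounding lowers aspect ratio AR. For near-elliptical pellets of length D, area A ≈ SπD²/(4AR), so morphology number, 2√A × S/(√π × D × AR), becomes approximately (S/AR)^1.5. Equal proportional falls therefore cancel despite real rescue.

Instead, rank doses by their separate gaps from the matched parent in diameter, aspect ratio and percentage of fungal area in pellets, treating flasks as replicates. Evidence for patchiness is only visual, so inspect your pellet edges before counting lower solidity as worsening.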